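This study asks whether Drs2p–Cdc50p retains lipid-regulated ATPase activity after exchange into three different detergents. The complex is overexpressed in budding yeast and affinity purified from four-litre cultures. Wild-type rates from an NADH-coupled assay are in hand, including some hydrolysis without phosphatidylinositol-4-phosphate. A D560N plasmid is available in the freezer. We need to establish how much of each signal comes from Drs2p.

Choice of control: We will construct the dephosphorylation mutant E342Q, which is inactive but purifies with Cdc50p at wild-type levels. Four litres of D560N would probably supply far too little, because replacing the phosphorylated aspartate strongly reduces expression of both subunits. Contaminants bound to the complex would fall as well, making a lost signal ambiguous.

Yield check: Before scaling up, we will grow small cultures in parallel and blot equal amounts of membrane protein for both subunits. Pilot eluates will be loaded by equal culture volume against diluted wild type. We will calculate r as mutant yield per litre divided by wild-type yield per litre, and grow 4/r litres. D560N will be reserved for work requiring no phosphoenzyme, with its own pilot, since its deficit is known only qualitatively.

Activity: In each detergent, we will subtract the rate without phosphatidylinositol-4-phosphate from the rate with it, always including phosphatidylserine.

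Acceptance: The control must show normal amounts of both subunits, similar background per eluate volume, no lipid stimulation and no rescue of a deletion strain.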